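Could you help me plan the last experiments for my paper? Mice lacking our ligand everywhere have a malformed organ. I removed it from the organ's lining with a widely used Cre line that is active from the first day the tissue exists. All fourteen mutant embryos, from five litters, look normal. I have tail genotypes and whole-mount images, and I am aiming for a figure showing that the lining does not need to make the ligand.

That claim needs proof of loss, because early drivers can leave enough undeleted cells to supply a ligand. Quantify the floxed exon in lining cells sorted while the organ forms. Next, cross in an independent lining driver, with Cre-only controls, and score structures formed after it activates. Even a later driver may uncover a defect yours missed. Until loss proves timely and nearly complete, write, "No defect was detected in this genotype at these stages; a requirement in the lining remains possible." Published experience is mixed, so check your own pairing of driver and allele.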